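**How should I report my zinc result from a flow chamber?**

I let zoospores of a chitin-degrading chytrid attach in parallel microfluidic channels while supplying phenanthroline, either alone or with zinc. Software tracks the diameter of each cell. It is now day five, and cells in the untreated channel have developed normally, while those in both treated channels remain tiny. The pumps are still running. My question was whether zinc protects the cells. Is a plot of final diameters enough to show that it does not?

**Best answer:** That plot only addresses growth during treatment. Zinc may be keeping cells viable while they remain unable to enlarge, and diameter cannot separate those cells from dead ones.

Record today's sizes, then feed all channels unsupplemented, chelator-free medium at the same flow rate. Confirm that the cells stay attached, and measure the same positions roughly four days later. Compare the two treated groups at both times, since cells given only chelator might also restart. Greater development in the former zinc channel, repeated across harvests, would reveal protection that today's plot misses.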